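Every purification has preferences, and what it rejects can easily be mistaken for something that was never there. Consider bacteria that make two kinds of tiny protein compartment, each housing a different enzyme. Purify them by one standard recipe and you detect only the first enzyme's activity; use the other and you detect only the second. The reason is unknown, but either preparation alone gives a false inventory.

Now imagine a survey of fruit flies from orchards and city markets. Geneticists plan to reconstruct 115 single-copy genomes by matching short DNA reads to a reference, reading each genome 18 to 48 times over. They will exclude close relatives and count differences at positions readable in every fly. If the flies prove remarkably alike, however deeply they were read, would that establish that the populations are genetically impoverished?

Keeping only universally readable positions is a purification performed by software, and its inventory is also incomplete. Here we know what gets rejected: positions that vary are the ones most often unreadable in somebody. Most real variation can disappear, leaving sequence that resembles the reference. Lightly read genomes tend to look too much alike, and the filter hides that warning sign as well. Healthy populations could pass for impoverished ones.

The biochemist can run both recipes, but the geneticists need to change what they select. They should compare each pair of flies wherever both are readable, then plot reading depth against each genome's distance from a common panel, about equally related to all. Genomes beyond the point where the curve levels off, perhaps 25 readings deep, go into the main estimate, gaps and all. The others should be compared only with genomes read about equally often.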